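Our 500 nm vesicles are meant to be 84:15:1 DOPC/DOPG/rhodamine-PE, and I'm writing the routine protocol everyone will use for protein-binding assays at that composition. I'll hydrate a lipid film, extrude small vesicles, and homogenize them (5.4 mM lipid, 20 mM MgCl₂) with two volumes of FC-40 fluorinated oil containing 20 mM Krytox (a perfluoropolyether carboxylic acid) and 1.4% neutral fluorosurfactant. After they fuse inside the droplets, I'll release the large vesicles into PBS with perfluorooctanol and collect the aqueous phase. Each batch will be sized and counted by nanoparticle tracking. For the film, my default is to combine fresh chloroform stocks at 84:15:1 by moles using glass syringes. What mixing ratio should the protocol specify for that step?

The binding assays need 84:15:1 in the released vesicles. That requires an accurate film and equal recovery of all three lipids through every later step. Fresh stocks and glass syringes take care of the film. With hydration and extrusion alone I would expect the ratio to carry through, but here the lipids also meet an oil interface, fuse, and are only partly recovered.

Could that loss be selective? Each millilitre of aqueous phase holds 5.4 µmol of lipid, including about 0.8 µmol of DOPG, alongside 20 µmol of magnesium and 40 µmol of Krytox in the oil. Magnesium draws anionic vesicles to the Krytox carboxylates, so the assembly mechanism itself distinguishes DOPG from DOPC. With about fifty Krytox molecules per DOPG, there is ample capacity to retain some at the interface when I break the emulsion. Rhodamine-PE is also anionic and could be recovered differently.

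Phospholipids dissolve poorly in FC-40, which argues against simple extraction but doesn't exclude ion pairing or loss in interfacial material. DOPG depletion seems plausible, although preferential incorporation of charged vesicles could push the other way. I can't calculate a correction from these facts.

Would the batch checks catch a shift? Nanoparticle tracking gives size and number, so vesicles with 8% DOPG could pass just as well as those with 15%. Rhodamine fluorescence wouldn't report the PG fraction either, and zeta potential would confuse DOPG with residual Krytox. Yet protein binding can depend steeply on anionic lipid content, and everyone using this protocol would inherit the same error.

I would therefore specify the film ratio that is measured to yield 84:15:1 after release. Before issuing the protocol, I would make three pilot batches at 84:15:1 and quantify all three lipids in the starting mixture and isolated vesicles by LC-MS with appropriate standards. If the ratio is preserved, the default stands. If it shifts, I would adjust the film, confirm the product, and write in that calibrated ratio.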